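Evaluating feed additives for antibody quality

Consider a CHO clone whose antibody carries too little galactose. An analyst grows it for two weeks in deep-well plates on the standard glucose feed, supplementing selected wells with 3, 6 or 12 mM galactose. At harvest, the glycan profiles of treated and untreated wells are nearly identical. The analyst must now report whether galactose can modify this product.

A precursor's apparent activity depends on how it is fed: boluses over full glucose can show nothing where substantial replacement works. The analyst should therefore retest. At each feed, replace the usual glucose mass S with f × S galactose plus (1 − f) × S glucose, testing f = 0, 0.10, 0.21, 0.42 and 0.83 without letting glucose run out. Choose the lowest effective fraction with acceptable titer. Findings vary among laboratories, and ratio remains confounded with dose and timing, so check against identical galactose additions over full glucose.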